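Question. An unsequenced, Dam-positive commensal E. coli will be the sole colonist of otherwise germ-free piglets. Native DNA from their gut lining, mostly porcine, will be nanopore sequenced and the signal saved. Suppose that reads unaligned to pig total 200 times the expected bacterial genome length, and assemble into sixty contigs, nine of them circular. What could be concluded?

Model answer. Other gut bacteria would be the usual concern, but these animals carry only one strain.

More troubling is that identity has been assigned by exclusion. Whatever a separation fails to remove is then added to the target's account. Thus ATP can persist through protein purification, probably from the producing cells, and exaggerate later measurements of binding.

Pig repeats may likewise persist through alignment, as human repeats do. Two-hundredfold depth is therefore only a ceiling, the fragmentation may reflect mixed input, and some circles may be false plasmids.

Neither depth nor plasmid number follows until the unaligned reads are shown to be bacterial. Call Dam 6-methyladenine, which needs no bacterial reference, and provisionally select reads with at least three confidently called sites, half or more methylated. Confirm that pig reads rarely pass, recalculate depth and reassemble. Genuine plasmids should be methylated and should not match pig repeats.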